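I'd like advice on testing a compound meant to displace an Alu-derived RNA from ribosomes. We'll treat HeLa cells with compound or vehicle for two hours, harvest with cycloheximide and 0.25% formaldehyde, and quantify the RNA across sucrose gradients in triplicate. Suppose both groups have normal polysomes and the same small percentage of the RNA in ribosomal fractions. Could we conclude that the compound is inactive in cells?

Between your treatment and your measurement lies a procedure that can itself displace things. Extraction tends to remove lightly attached material, and processing samples identically doesn't make that harmless. When Toxoplasma cysts are stained, the detergent that admits antibodies can also wash a protein off the cyst's edge, so that it seems naturally absent there.

Lysis and centrifugation could similarly clear the RNA from your vehicle ribosomes, despite light fixation. Both groups would then sit near background, and you might abandon a compound that works.

First establish retention in vehicle-treated cells. A labile RNA can need roughly 2% formaldehyde, far more than ordinary polysome methods call for, although the best dose must be found for your cells. Test 0, 0.5, 1 and 2%, plus something higher, for 10 minutes at room temperature. Quench with 100 mM glycine and sonicate on ice for five 10-second bursts, which won't destroy fixed polysomes. Judge by the proportion of RNA at 40S and heavier, even as the peaks spread. Stop where it plateaus or just before lysis becomes inefficient, and test your compound there.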